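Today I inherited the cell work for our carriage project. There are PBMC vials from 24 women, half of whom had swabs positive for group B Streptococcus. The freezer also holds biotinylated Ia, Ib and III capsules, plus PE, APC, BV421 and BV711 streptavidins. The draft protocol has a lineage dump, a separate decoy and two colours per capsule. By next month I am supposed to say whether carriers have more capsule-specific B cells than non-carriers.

What else could make a B cell bind these probes? All three capsules have α2,3 sialic acid, so Siglecs could. My decoy only catches binding to the scaffold, and my dump only removes other lineages. A B cell holding the sugar by a Siglec would pass both and appear in two colours. That could bury a real difference between the groups.

So I will add 10 µg/mL unlabelled anti-Siglec-9 once the surface antibodies are washed off. With no settled timing to follow, I will use 20 minutes on ice and add the multimers directly, near 2.5 µg/mL for 30 minutes, before washing.

Ia gets PE with APC, Ib gets PE with BV421, and III gets APC with BV711. A cell counts only if it has its pair and lacks the other two dyes. BV421 with BV711 will show background.

The evidence behind this blocker is slight, so I will first split a spare vial and omit it from one half. I expect blocking to reduce multi-serotype cells and preserve single-serotype ones. Whatever still cross-reacts gets its own column.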